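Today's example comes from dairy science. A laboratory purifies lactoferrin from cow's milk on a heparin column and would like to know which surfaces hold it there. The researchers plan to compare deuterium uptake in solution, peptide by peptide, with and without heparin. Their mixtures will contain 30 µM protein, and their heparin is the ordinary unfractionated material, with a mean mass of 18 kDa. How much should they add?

Many of you will say enough to fill every site. But picture a long, negatively charged rope with proteins crowded along it. Stray contacts, and possibly aggregates, can shield surfaces far from the binding site and spoil peptide recovery. That can happen with just one chain per protein.

So make heparin the scarce partner, starting at five proteins per chain. Multiply 30 µM by 18 kDa and divide by 5000, and you get 0.108 mg/mL. Also prepare two proteins per chain, at 0.27 mg/mL, and a control without heparin.

Verify binding in the exchange buffer, then label each mixture, with your first time point no later than 30 seconds. You want the smallest dose giving a repeatable local footprint with good coverage. Back off if peptides disappear or everything is protected, and add gradually if nothing happens. Trust most the regions that appear first and deepen with dose, then test them by mutation.

Experience differs between laboratories, so let your own deuterated titration tell you whether five suits your protein.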